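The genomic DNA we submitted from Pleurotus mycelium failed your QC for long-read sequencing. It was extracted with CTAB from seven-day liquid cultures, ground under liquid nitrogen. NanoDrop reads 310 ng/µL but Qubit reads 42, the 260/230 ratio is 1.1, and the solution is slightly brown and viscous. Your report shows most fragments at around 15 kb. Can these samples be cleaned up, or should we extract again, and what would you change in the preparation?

I would extract again. Cleanup can improve purity, but it cannot lengthen 15 kb fragments. Trust the Qubit value, as the sevenfold higher NanoDrop reading probably reflects RNA and other absorbing contaminants. The viscosity and low 260/230 point to polysaccharide, and the brown colour to oxidised phenolics, both of which can interfere with library preparation and sequencing.

Harvest younger mycelium, at three to five days, before it becomes slimy or pigmented. Rinse it well with water to remove extracellular glucan, press it dry and freeze it immediately. Grind without letting it thaw, and use no more than about 1 g per 15 to 20 mL of buffer, since overloading is a common cause of dirty preps.

Use 2% CTAB, 1.4 M NaCl, 100 mM Tris at pH 8 and 20 mM EDTA, adding 1 to 2% PVP and 1% fresh 2-mercaptoethanol to prevent browning. Lyse with proteinase K at 55°C for 30 to 60 minutes. Extract twice with chloroform:isoamyl alcohol, treat with RNase A at 100 µg/mL for 30 minutes at 37°C, and extract once more. Precipitate with 0.7 volumes of isopropanol at room temperature and spool the DNA if you can, because spinning brings down more polysaccharide. Wash twice in 70% ethanol and dissolve overnight in 10 mM Tris. Use wide-bore tips and never vortex. If it is still brown or gummy, pass it through a gravity-flow column such as a Qiagen Genomic-tip.

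If you cannot regrow the culture, treat the existing DNA with RNase and use the same column or a high-salt CTAB and chloroform re-extraction, followed by a 0.45× bead cleanup. Expect to lose up to half, though the remainder could still give a useful assembly.

Before resubmitting, aim for a 260/280 near 1.8, a 260/230 of 2.0 to 2.2, NanoDrop within about 1.5 times Qubit, and most fragments above 30 to 40 kb. Sending at least 3 to 5 µg leaves room for size selection.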